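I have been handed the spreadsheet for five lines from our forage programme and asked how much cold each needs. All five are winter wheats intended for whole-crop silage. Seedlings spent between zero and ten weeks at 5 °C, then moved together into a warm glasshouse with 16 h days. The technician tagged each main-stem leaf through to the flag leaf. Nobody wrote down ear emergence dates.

A hasty verdict from these counts could label a cold-responsive line unresponsive, if the plants were timothy. That grass often keeps the same final leaf number even when chilling brings heading far forward, so it needs heading and tiller scores at a stated day length. But mine are winter wheats, whose leaf number does fall until vernalization is saturated. The missing dates are no obstacle. I will plot mean final leaf number against weeks of cold for each line and report where the curve levels off under 16 h days.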